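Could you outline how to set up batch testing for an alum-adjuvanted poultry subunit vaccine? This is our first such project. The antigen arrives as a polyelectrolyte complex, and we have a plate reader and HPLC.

I'd build batch release around a sandwich ELISA for antigen content and percentage adsorbed, ideally using a conformation-sensitive antibody. Reserve a batch that worked in birds as your reference, kept at 2 to 8 °C because freezing damages alum.

Establish recovery first, since both polymer and alum can hide antigen. Try 0.5 to 1 M NaCl to dissociate the incoming complex, then measure content by ELISA and aggregation by size-exclusion HPLC. Include polymer-only blanks.

For finished vaccine, centrifuge and assay both supernatant and extracted pellet. Start extraction with 0.2 to 0.4 M phosphate near pH 7, plus the salt, for a few hours, aiming for 80 to 120% recovery from mock batches. Spin an alum-free control too, because pelleted complex looks like adsorbed antigen. If recovery stays poor, use a competitive ELISA on the whole suspension.

Add appearance, resuspension, pH, fill volume, aluminium content, sterility and endotoxin, outsourcing the last three if needed. Set provisional limits from at least three batches, and confirm that heated and half-dose vaccine fail.

Ask your regulator early about bird safety and potency tests, since you will probably need serology or challenge data linking the ELISA to protection.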